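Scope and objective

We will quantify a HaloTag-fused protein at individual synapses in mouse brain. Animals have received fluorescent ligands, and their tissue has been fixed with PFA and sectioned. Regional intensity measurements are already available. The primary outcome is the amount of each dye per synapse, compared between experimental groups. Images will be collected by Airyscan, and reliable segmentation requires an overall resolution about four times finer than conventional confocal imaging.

A quick estimate from conventionally expanded tissue could mistake preparation losses for low protein abundance. Proteolysis or hot detergent can detach labeled protein from the gel, by an amount that has not been established. Neither will be used.

Preparation: Anchoring will last 1 hour in PBS with 0.033 mg/ml acryloyl-X. Sections will then be shaken in monomer solution on ice for 30 minutes and polymerized for 1 hour at 37°C. The solution comprises PBS, 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. Trimmed gels will immediately undergo three 1-hour washes in pure water. This yields only about twofold enlargement, so limiting swelling with PBS would needlessly reduce resolution.

Acceptance: Since laboratories report inconsistent outcomes in water, one section will first be assessed for landmark scaling, cracking, deformation and retention of regionally summed, background-subtracted fluorescence.

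Quantification: Channels will be registered, synapses segmented and local background removed. Standards acquired at matching settings will convert intensities to concentrations before dyes are added or compared.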